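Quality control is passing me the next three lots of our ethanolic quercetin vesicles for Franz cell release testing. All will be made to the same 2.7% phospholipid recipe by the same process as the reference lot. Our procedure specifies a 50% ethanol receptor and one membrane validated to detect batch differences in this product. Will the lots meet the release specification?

That much lipid makes me think of nylon, which can put quercetin formulations in a different order from PTFE even though solution crosses both at similar rates. But that matters when different compositions are being ranked. Here I have a single unchanged recipe, and I only need to see whether a lot departs from it. Our membrane is validated for exactly that, so a second material is unnecessary. I will follow the existing procedure, run the lots beside the reference and judge them against the established limits.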